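Within days of an induced gene deletion, a mouse's sperm precursors can lose an essential protein and begin to die. They probably are not replaced. A testis collected later contains mainly those target cells that escaped deletion, so both the deletion and its consequences look slight.

In zebrafish larvae, a replication label given after a day of drug injury can miss the origin of regenerated sensory cells, probably because their precursors copied their DNA while the drug was present. In each case, the evidence is available only briefly, and the experimenter arrives afterwards.

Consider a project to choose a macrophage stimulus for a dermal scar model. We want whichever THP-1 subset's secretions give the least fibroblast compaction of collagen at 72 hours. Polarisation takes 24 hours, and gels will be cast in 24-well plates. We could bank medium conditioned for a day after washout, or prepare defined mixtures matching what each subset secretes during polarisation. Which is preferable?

Polarisation starts the clock, as deletion and injury do, and the banked medium records only the aftermath. The short-lived evidence here is the M1 burst of TNF-α, IL-1β and IL-18, which leaves with the polarising medium. Without it the subsets can tie, and the best candidate would be overlooked. Unlike the testis, however, this sample cannot just be taken sooner, since early medium contains LPS and IFN-γ, which alter compaction directly.

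The defined mixtures are therefore preferable. Assay 0–24 hour medium from at least three batches, covering the burst cytokines as well as IL-8, MCP-1, TGF-β and IL-12. Add recombinant factors to fresh medium at the mean concentrations, without polarising agents. Keeping serum matched, test whether each mixture with its agents restored acts like the original early medium. A mismatch suggests a missing factor or wrong active dose. Once they agree, rank the subsets using the mixtures alone.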